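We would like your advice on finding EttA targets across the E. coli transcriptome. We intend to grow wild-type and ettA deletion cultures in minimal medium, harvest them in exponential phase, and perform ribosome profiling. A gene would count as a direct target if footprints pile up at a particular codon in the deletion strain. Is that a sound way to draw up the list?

Footprints record only ribosomes that stay bound, and in purified E. coli reactions some EttA targets leave no motif toeprint without the factor. Your deletion profiles might miss them too.

Test peakless genes encoding early acidic pairs with reporters. Toeprint the responders in purified reactions with buffer, 5 µM EttA and 5 µM ATPase-deficient EttA-EQ2, which exposes hidden sites. Because EQ2 also traps initiation complexes, accept only bands abolished by neutralising both residues. EQ2 arrests growth, and motif trapping has not been demonstrated in cells, so do this follow-up in vitro.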